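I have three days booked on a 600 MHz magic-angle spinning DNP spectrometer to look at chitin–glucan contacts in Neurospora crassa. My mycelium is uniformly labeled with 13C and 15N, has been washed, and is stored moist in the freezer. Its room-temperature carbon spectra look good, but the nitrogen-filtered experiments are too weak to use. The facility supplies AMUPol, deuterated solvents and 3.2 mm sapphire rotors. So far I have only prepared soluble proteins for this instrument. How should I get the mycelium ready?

Grind the mycelium in the radical solution for 10–15 minutes. Mixing works for dissolved proteins, but intact mycelium can give no enhancement however long you stir or soak it. The likely reason is that the radical needs mechanical help to approach the dense, partly hydrophobic wall polymers. Averaging time scales with the inverse square of sensitivity, so missing a 30-fold enhancement makes an experiment roughly 900 times longer.

1. Make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O, 60:30:10 by volume.
2. Add 50 µL to about 5 mg of washed, moist mycelium.
3. Grind thoroughly with a small mortar and pestle for the full 10–15 minutes. Brief kneading is no substitute.
4. Pack about 3 mg of the well-hydrated material into a sapphire rotor and cool it to about 100 K.
5. Record otherwise identical carbon cross-polarization spectra with microwaves on and off. Calculate ε = I(on)/I(off) for the anomeric peaks at 99–105 ppm. Enhanced glycerol does not show that the wall is polarized.
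6. Measure the polarization buildup time on those peaks. An enhancement near 30 and a buildup time of 3–5 seconds indicate good radical distribution.

If wall enhancement is poor, particularly with slow buildup or well-enhanced solvent, regrind. If the solvent is also unenhanced, check the radical and microwaves. Divide up your three days only after this test.

These targets rest on thin evidence from one species, so treat them as starting points for Neurospora. Should you switch to fresh cells, which might reduce the radical more, wash thoroughly and grind cold before considering a shorter grind. Since you care about native contacts, also compare conventional spectra before and after grinding.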